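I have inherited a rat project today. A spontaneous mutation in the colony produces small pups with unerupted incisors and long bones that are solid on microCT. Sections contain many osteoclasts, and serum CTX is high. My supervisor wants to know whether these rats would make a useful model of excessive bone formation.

Ordinarily I would take high CTX as proof of working osteoclasts, but a huge population of feeble cells might also produce it. In osteopetrotic mice, CTX can be more than doubled. A CTX/TRAcP 5b ratio won't rescue me, because faulty trafficking can suppress TRAP release too.

I need to see what the cells remove. With no marrow to flush, I'll collect spleens early from about six affected pups and six normal littermates. I'll start with one million splenocytes per well in 24-well plates, with 25 ng/ml M-CSF and 50 ng/ml RANKL, feeding on alternate days. Those are mouse conditions, so I'll pilot them on normal rat cells.

Seven days on mineral coating will test dissolution. Longer cultures on bone, with medium CTX, will cover collagen digestion. For each rat, I'll divide resorption by the multinucleated TRAP-positive count in parallel wells.

If osteoclasts form but the affected/normal confidence interval sits below my prespecified margin, these rats model failed resorption. I would recommend them for formation work only with functional cells on bone and faster formation by calcein labeling.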